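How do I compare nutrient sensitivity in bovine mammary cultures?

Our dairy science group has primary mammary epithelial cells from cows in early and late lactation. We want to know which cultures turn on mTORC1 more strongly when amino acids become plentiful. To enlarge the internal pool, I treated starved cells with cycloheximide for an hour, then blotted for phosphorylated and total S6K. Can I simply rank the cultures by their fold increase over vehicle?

Best answer:

S6K phosphorylation reflects both the signals that stimulate mTORC1 and the proteins that restrain it, and stopping translation can change both. While amino acids collect, unstable proteins go unreplaced. These include NPRL2, which belongs to the inhibitory GATOR1 complex. Tagged, overexpressed NPRL2 has a half-life near 15 minutes, a rate that would leave less than a tenth after your hour. Your ranking might partly show which culture loses its inhibitor fastest.

The most useful change is to drop the drug. Withdraw amino acids for 50 minutes, using dialyzed serum if the cells need serum. Restore normal medium concentrations with a warm, pH-neutral mixture containing glutamine, leaving serum and glucose unchanged. Lyse 10 minutes later, and compare each culture's ratio of phosphorylated to total S6K with that of its own mock-treated starved control. Use an antibody that recognizes the bovine equivalent of T389.

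If the project requires a translation block, test each culture this way:

1. Harvest drug and vehicle wells at 0, 5, 10, 15 and 30 minutes.
2. Assay intracellular amino acids, S6K phosphorylation and NPRL2. Confirm the antibody on NPRL2-depleted bovine cells. NPRL3 is stable and cannot stand in for it.
3. Regress the natural logarithm of loading-normalized NPRL2 on time, and divide −0.693 by the slope to get the half-life.
4. Seek an interval when amino acids and phosphorylation have risen but NPRL2 has not dropped. If there is none, call the outcome a response to translation inhibition. Even if there is one, other unstable inhibitors such as REDD1 could contribute.

Rapamycin will not settle the matter, because it suppresses the signal under either explanation.

The half-life estimate rests on one human cell line, and native bovine NPRL2 may be more stable. Its loss has also not been shown to cause the activation, so you cannot calculate a correction for your existing blots.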